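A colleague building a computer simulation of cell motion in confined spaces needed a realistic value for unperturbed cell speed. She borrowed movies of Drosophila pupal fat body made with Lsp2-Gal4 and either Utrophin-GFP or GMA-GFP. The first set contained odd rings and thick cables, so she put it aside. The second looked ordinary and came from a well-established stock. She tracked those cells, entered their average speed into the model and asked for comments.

Movies like these come from cells making a protein that binds their own propulsive machinery, so the recorded speed includes any effect of that protein. Rejecting Utrophin-GFP was sensible, but GMA-GFP changes speed too, however ordinary the cells look and however established the stock. She should request LifeAct-GFP recordings, since that probe causes no significant speed change in this system. Ideally, matched pupae carrying nuclear mCherry with and without it would give the fractional error, calculated as labelled speed over control speed, minus one. Otherwise, her parameter should be described as the speed of LifeAct-expressing cells.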